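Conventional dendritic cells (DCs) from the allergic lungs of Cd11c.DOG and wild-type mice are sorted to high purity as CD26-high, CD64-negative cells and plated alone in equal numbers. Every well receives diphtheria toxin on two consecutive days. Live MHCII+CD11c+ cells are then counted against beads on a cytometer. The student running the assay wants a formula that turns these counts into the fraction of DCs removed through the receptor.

The standard estimate compares total counts, and it fails if another population grows inside the gate. Write the total as T = C + I, for conventional and CD64+ inflammatory DCs. In an inflamed lung under repeated depletion, I can rise as far as C falls, leaving T unchanged.

Here, sorting removed I, and a well has no blood supply to deliver replacements. Thus I is effectively zero and T = C. Wild-type wells account for background death, so the ordinary formula holds: fraction removed = 1 − (mean transgenic total / mean wild-type total).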